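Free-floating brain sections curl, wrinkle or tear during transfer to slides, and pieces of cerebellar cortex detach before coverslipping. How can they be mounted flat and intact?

Float the sections onto a submerged slide, then let them dry enough to adhere before coverslipping.

1. Fill a wide dish with half-strength PBS at room temperature. A trace of Triton, around 0.01%, helps sections relax.
2. Slant a charged or gelatin-subbed slide into it. Subbed slides usually hold cerebellum best.
3. Guide each section onto the glass with a soft brush, nudging the brainstem rather than the folia. Move fragile sections between dishes with a wide-bore pipette.
4. Raise the slide slowly so that the receding liquid flattens the tissue. Refloat wrinkles, because brushing drained tissue tears it.
5. Wick away the liquid and dry flat in the dark until matte, usually 15 to 30 minutes for fluorescence. Dry overnight before dehydrating DAB or Nissl sections.
6. Apply plenty of mountant and lower the coverslip from one edge without pressing.

If sections already fragment in the wells, suspect weak fixation or rough handling. Postfix future brains overnight in 4% paraformaldehyde, cut at 40 to 50 µm, and wash gently in mesh inserts. If they come off the knife curled or scored, change the blade and adjust the cutting temperature.

Folia that are unconnected in the section plane will drift regardless, so cut sagittally, embed in 10 to 12% gelatin and fix the block, or mount directly from the cryostat.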